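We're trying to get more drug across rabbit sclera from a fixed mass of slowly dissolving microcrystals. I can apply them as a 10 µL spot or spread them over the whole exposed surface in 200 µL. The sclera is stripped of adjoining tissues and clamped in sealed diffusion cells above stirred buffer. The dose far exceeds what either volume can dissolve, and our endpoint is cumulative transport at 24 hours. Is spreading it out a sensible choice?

Spread the suspension over the whole exposed surface, as you propose. While excess crystals keep the fluid next to the tissue near saturation, transport should increase with the area covered.

A large volume can work against you under the conjunctiva of a living animal. There, a compact depot can give several times higher retinal levels, possibly because a broad bleb loses more drug to blood vessels and lymphatics or leaks back through the puncture. Your isolated sclera sits in a sealed cell with no conjunctiva, circulation or needle track. Those losses are absent, so ordinary diffusion reasoning applies.

Mix the suspension just before loading, distribute it evenly, and hold the temperature constant. Check each cell for leaks and keep the receiving buffer below about a tenth of the drug's solubility. Sample at intervals, correct for drug withdrawn in earlier samples, and plot cumulative mass against time. Report the 24-hour total, and divide the steady slope by the wetted area if you also want flux. Finally, confirm that crystals remain in the donor chamber.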